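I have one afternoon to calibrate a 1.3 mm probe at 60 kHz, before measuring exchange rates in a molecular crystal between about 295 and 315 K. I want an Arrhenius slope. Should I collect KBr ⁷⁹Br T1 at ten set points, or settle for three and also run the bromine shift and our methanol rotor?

Ten points would refine a single method's answer, and any bias in that method would pass smoothly through all ten. Computational chemists know this: a calculation can pass its internal diagnostics and call a ring antiaromatic, while another method finds it nonaromatic.

Here the method is T1 thermometry. Around room temperature it can sit about 10 K from the KBr shift reading, and inflate a span by half despite matching the set points. Your Arrhenius slope would then be too shallow. The reason is unknown and findings differ among labs, so you need your own comparison.

Take the second option, with your experimental speed and gas flows. Convert methanol's peak separation Δ, in ppm, using T = 409.0 − 36.54Δ − 21.85Δ². Adopt that scale if a KBr method confirms its span within 1–2 K. If no two agree, give slopes on all three.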